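Can a permanent genetic change fade from a culture? In dividing cells that continually make a cytosine base editor, an enzyme that rewrites single DNA letters, the edited fraction can drop after about three weeks. Possibly the editor is toxic, and cells with little of its activity outbreed the rest.

Or take yeast in which Cre recombinase is switched on to shuffle a synthetic chromosome. Most colonies later selected under stress can be unshuffled, probably because shuffling kills or slows cells. In both cases, what we count depends on who left descendants.

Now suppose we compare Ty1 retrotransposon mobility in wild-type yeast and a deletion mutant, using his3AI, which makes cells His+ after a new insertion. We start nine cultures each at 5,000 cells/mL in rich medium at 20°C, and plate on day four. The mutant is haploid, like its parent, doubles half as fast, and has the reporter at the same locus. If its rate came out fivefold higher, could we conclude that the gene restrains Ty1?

Here too, growth separates the event from the count, and the two strains get different amounts of it. Whenever a change comes with a handicap, further multiplication thins out its carriers. Our His+ cells correspond to the edited or shuffled ones, probably because Ty1 activity is costly. By day four the wild type is stationary while the mutant is still exponential, so our reference will read low, and we could credit the gene with a function it lacks.

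His+ frequency is not a running total. It falls during regrowth, and early stationary cultures can give apparent rates about sixfold below mid-exponential ones, enough to explain our entire result. So give each strain about eleven doublings, to 10⁷ cells/mL, checking that both are still exponential. That means roughly two days for the wild type and four for the mutant. Plate each immediately.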